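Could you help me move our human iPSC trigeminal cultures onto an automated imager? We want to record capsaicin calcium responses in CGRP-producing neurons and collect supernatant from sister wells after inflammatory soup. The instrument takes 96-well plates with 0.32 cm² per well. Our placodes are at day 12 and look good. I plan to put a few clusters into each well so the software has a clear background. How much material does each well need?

Seed each well from a suspension of the entire dish, including the flat cells between placodes. They seem to maintain the CGRP-producing fate. Clusters alone would give you tidy images of largely non-peptidergic neurons that respond less readily to capsaicin.

In about three days, dissociate the culture gently to single cells with Accutase. At 200,000 total cells/cm², each Matrigel-coated well needs 200,000 × 0.32 = 64,000 cells. Supplement the medium with 2 µM forskolin, 20 ng/mL BDNF, 0.2 mM ascorbic acid, N2 and B27 without vitamin A. Support for this approach is thin, and the 96-well figure is extrapolated, so try densities on either side and compare overgrowth and evoked release.

Image from day 55 onward, expecting around half the neurons to respond to 10 µM capsaicin. Deal with the background during analysis by co-staining afterward for a neuronal marker and CGRP, since clearing it with antimitotics could alter fate. In sister wells, compare 24-hour soup and vehicle supernatants by ELISA, holding forskolin constant.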